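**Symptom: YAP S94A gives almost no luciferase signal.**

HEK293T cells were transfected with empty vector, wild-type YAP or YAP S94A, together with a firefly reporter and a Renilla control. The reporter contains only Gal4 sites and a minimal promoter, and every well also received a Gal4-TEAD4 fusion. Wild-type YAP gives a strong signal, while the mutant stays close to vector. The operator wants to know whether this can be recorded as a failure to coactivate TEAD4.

**Likely cause:** The mutant is behaving as designed and is poorly recruited by TEAD4.

**Assessment:** S94A misleads when a readout could be driven by several YAP partners. It weakens association with SRF as well as TEAD, so losing an endogenous response such as IL6 induction or sphere formation does not identify the responsible factor. Those questions call for TEAD depletion in cells expressing wild-type YAP.

Here, the assay fixes the partner. YAP reaches the promoter through TEAD4 tethered at Gal4 sites, and the reporter offers no SRF element. The standard comparison of mutant and wild type is appropriate.

**Procedure:**

1. Subtract the background of untransfected wells from both luciferase channels. Confirm that the readings lie within the instrument's linear range.
2. Inspect the raw Renilla values. Repeat any transfection with very low values or obvious cell loss, keeping total DNA equal across wells.
3. Blot for YAP and the fusion protein. Wild-type and mutant YAP should be similarly abundant, and the fusion should be present at similar levels throughout.
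4. Confirm that both YAP proteins reach the nucleus. Keep cell density consistent, because crowding affects YAP localization.
5. Divide firefly by Renilla for each well, and average the technical replicates within each transfection.
6. Calculate the remaining activity as (S94A − vector) / (wild type − vector), using the normalized values. Report its spread across independent transfections.

**If a check fails:** Where mutant protein is scarce, verify the plasmid, prepare fresh DNA and repeat. Where Renilla varies systematically with the construct, examine the firefly values separately before trusting the normalization.

**Resolution:** If the checks pass and the remaining activity is near zero, record that S94A fails to coactivate Gal4-TEAD4. No depletion experiment is needed for this conclusion, and the assay needs no repair.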